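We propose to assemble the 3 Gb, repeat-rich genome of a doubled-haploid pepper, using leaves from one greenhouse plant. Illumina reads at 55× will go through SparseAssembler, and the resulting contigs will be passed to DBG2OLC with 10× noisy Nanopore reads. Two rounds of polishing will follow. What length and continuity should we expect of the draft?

Review: Divergent haplotypes are the usual fear with plants, but a doubled haploid has essentially none.

My concern is that everything made by one stage becomes a landmark for the next. When noisy pieces are matched through shared landmarks, a landmark that occurs in many places can pair strangers, while a false or tiny one offers little guidance. Here the landmarks are contigs and the pieces are long reads. The deepest contigs are probably collapsed repeats, and the shallowest are often errors. I therefore suspect that the draft will be shorter and more broken than these data allow, though I cannot say by how much in pepper.

Please plot contig depth against length before running DBG2OLC, and find the band where the long contigs gather. Retain only those above about 300 bp and within that band, starting at half to 1.5 times its centre. This may remove most contigs and some 40% of their bases, yet yield a longer, more continuous assembly, since discarded sequence can return through the long reads. Run the full set with identical settings, and compare N50 and total length together.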